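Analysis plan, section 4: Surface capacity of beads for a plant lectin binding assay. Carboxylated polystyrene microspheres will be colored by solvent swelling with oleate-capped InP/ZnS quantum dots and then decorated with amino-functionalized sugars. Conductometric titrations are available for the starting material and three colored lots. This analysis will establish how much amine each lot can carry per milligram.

Capacity will be measured on each colored lot, in replicate, alongside starting beads. Oleate-capped dots can gather at the surface and leave only about a third of the couplable carboxyls while raising the titrated total, so neither titration nor starting beads can substitute. We will couple saturating N-APPA, a cleavable amine reporter, using EDC/sulfo-NHS, wash, release 2-thiopyridone with TCEP, and read the bead-free supernatant at 343 nm. Capacity in nmol/mg equals 10⁶AV/(8,000lm), for blank-corrected absorbance A, pooled volume V (mL), path l (cm) and bead mass m (mg).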